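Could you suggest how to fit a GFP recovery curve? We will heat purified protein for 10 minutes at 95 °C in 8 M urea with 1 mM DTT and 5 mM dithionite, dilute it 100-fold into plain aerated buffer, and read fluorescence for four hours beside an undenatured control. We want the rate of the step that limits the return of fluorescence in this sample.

Choosing an equation fixes how many populations you recognise, and a wrong choice distorts whatever you estimate. Virologists who assume that two reporter colours contribute equally, for instance, undercount the genomes founding an infection when the shares are unequal.

For that to trouble you, different molecules would need to be waiting on different steps. Ordinary GFP refolding is probably like that: most molecules light up on folding, while an immature minority supplies 10–20% of recovery through maturation, which gets mistaken for slow folding.

Your dithionite, however, reduces the mature chromophores, so the whole sample has to wait for oxidation, which is much slower than folding. Use the usual single exponential. Correct for bleaching with your control, fit F = A[1 − exp(−kt)], and report k as the reoxidation rate, expecting about 0.02 min⁻¹.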